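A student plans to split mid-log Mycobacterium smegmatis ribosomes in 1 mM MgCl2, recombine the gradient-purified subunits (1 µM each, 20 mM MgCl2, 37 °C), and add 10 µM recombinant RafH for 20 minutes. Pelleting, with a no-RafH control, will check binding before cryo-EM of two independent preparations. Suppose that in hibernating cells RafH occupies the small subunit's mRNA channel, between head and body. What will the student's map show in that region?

The comparison here is between a reconstituted ribosome and one that entered hibernation in a cell, so I would first ask whether splitting leaves the small subunit in a different state. Low magnesium can loosen helix 44 and the decoding region, and the head is mobile in free 30S subunits. To change the answer, though, that distortion would have to persist in most particles and block RafH. Warming at 37 °C in 20 mM magnesium is the standard way to reverse it, and joining the 50S further stabilizes the active fold. Some change in head position is plausible, but loss of the binding site is unlikely.

The other difference is the ribosome's cargo. Mid-log ribosomes carry mRNA and tRNAs that would compete for this site, but splitting and gradient purification remove most of them, which favours binding. With 10 µM RafH and at most 1 µM ribosomes, even a dissociation constant of 1 µM would give roughly 90% occupancy, provided the complex is not heavily diluted or washed before freezing. Partners specific to hibernating cells may be missing, but RafH belongs to the HPF family, whose core domain binds the small subunit directly.

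I expect the map to show extra density for RafH in the mRNA channel between head and body, with its conserved N-terminal domain overlapping the mRNA path and the A- and P-site tRNA positions. Both preparations should agree, and classification should separate any empty particles. The student can go ahead, taking more care only when attributing exact head angles to the cellular state.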